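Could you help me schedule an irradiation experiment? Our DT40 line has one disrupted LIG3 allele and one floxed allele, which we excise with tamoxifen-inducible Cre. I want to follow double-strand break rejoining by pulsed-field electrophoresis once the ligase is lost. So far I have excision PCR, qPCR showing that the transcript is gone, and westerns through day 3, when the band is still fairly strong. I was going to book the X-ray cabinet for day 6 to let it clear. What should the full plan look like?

Provisionally book days 3 and 3.5, and confirm them by measuring ligation in extracts. In this system activity collapses by days 2 to 3, while the band can linger for another week. Apoptosis starts around day 4, so on day 6 you would be irradiating dying cells.

1. Harvest induced and uninduced cultures daily through day 5, plus day 3.5, scoring apoptosis each time.
2. Freeze and thaw three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze. Skip immunoprecipitation, because LIG3 does most of the joining in this assay.
3. Incubate 0.5 to 2 µg of extract with 50 ng of linearized, cohesive-ended plasmid for one hour at 25°C. Use 20 µl containing 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT.
4. Deproteinize, run an agarose gel, and calculate products/(products + linear substrate), counting circles, dimers, and multimers. Read residual activity against dilutions of uninduced extract.
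5. Check that depleted extract stays inactive at 5 µg as well as 0.5 µg, and that about 5 ng of purified LIG3 restores joining. Confirm the loss by nick ligation of labeled oligo(dT) on poly(dA).
6. Irradiate once activity has bottomed out and before apoptosis climbs, however strong the band looks.

Rejoining may well be normal, since LIG4 handles most breaks in living cells and LIG1 supports alternative end joining. To examine the alternative pathway, disable canonical joining. A small late defect could be early apoptosis, and normal repair could rely on traces of LIG3, so confirm either outcome in null cells sustained by another mitochondrially targeted ligase.

The lingering band is unexplained, the evidence comes from one system and one antibody, and other labs' results are mixed. Blot your harvests in parallel to see whether it holds for you.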